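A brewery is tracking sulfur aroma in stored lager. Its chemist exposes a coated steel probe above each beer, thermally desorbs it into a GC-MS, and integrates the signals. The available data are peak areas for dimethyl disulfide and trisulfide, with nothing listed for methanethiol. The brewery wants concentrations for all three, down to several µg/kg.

Begin with peak area, which is proportional to the amount captured multiplied by the fraction surviving to detection. Better coatings improve capture, but if survival approaches zero, even carbon yields no thiol peak.

Next, thiol that oxidizes can reappear as polysulfides, whose areas then represent native plus newly formed material. This could explain why steel-cored probes can miss methanethiol and exaggerate trisulfide, although steel's role is unproven.

We therefore want ample capture without exposed steel. Thin-film SPME contributes surface area, and one glass-jacketed PDMS stir bar contributes volume. Suspend both over 3 g of beer with internal standard, sealed in a 20 mL vial. Uptake takes time, so allow about 150 minutes at 40 °C, unstirred as a precaution. Their loads add, so desorb them together, splitless, up to 240 °C.

Calibration in beer gives slope S. With σ as the standard deviation of the lowest standard's response, detection and quantitation limits are 3σ/S and 10σ/S.

Finally, conversion predicts that adding only methanethiol will raise the polysulfides. Test for that, and for thiol detection, near 10 µg/kg, because this is a fruit method with inconsistent results across laboratories.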